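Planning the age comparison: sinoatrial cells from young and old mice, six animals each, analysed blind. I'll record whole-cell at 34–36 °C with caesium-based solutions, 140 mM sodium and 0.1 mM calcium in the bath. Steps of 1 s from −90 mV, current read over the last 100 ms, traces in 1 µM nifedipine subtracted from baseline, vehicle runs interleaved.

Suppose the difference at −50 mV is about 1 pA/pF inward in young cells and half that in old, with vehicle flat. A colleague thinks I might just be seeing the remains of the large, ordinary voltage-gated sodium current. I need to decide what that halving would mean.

Let's ask what survives the subtraction. Stepping from −90 to −50 mV does open ordinary sodium channels, but nearly all inactivate within milliseconds to tens of milliseconds, and we read at 900 ms. A small late component can remain, but it appears in both traces and cancels unless nifedipine blocks it. At 1 µM, nifedipine strongly inhibits L-type channels and has little effect on sodium channels. If it blocked, say, 5% of the late current, we would need 20 pA/pF of that current to explain our signal, which is implausibly large. The flat vehicle runs also argue against rundown creating the difference.

We should also look at the denominator, because old sinoatrial cells can be larger. Capacitance would have to double to explain the whole halving with unchanged current per cell, so a partial contribution is more plausible. Reporting picoamps and capacitance will show this directly.

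We can therefore read the result as roughly half the density of sustained, nifedipine-sensitive inward current at −50 mV in old cells, consistent with the sodium-carried current associated with Cav1.3. Leftover ordinary sodium current is not a credible explanation. The decrease could weaken diastolic depolarisation, although one voltage cannot distinguish fewer channels from shifted gating.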